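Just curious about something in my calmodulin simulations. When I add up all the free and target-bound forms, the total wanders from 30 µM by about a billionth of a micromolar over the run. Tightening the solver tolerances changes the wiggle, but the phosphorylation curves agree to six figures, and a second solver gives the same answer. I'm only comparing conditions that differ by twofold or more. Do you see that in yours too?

That sort of wiggle is normal in numerical simulations, and nothing is wrong. A billionth of a micromolar out of 30 µM is about three parts in a hundred billion, consistent with accumulated rounding and solver error. A missing species or unbalanced reaction would usually give a systematic drift that persists as you tighten the tolerances.

With two solvers agreeing and the curves stable to six figures, your twofold comparisons are safe. Use whichever of those settings runs fastest and carry on. If you like, make the sum an automatic check that warns at one part in a million, to catch slips when you add reactions later.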